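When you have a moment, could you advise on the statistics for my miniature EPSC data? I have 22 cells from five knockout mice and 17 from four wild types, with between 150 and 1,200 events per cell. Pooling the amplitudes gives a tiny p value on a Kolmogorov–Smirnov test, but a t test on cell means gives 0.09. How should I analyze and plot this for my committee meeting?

I'd take each cell's mean amplitude and fit a mixed model with genotype as a fixed effect and mouse as a random intercept. In R, with lmerTest loaded, that is lmer(amplitude ~ genotype + (1 | mouse)), using Kenward–Roger or Satterthwaite degrees of freedom because you have only nine animals. Report the difference and its 95% confidence interval. Cell medians are also reasonable for skewed amplitudes, but since you've already tested means, show those as a sensitivity check.

Drop the pooled Kolmogorov–Smirnov test. It treats thousands of related events as independent and gives some cells eight times the weight of others, so it can return tiny p values without any genotype effect. Even your t test assumes that cells from the same mouse are independent, so the proper p value may well exceed 0.09.

A good simpler alternative is a Welch t test on mouse averages, five against four. It is easy to explain and useful if the model reports a singular fit, which here means it estimated the variance between mice as zero.

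For the main figure, show each cell as a small dot, grouped or colored by mouse, with mouse means as larger symbols and the estimated difference and interval alongside. For distributions, calculate a cumulative curve per cell, average within each mouse and then within genotype, and leave off the p value. Add representative traces, and plot frequency the same way as amplitude.

Before the meeting, check that noise, series resistance and detection threshold are comparable between groups. Smaller events can slip below threshold, making an amplitude change look like a frequency change.

Assuming the interval spans zero, tell the committee that the result is inconclusive and show which effect sizes remain possible. If those would matter biologically, propose a further cohort with its size fixed in advance, favoring more mice over more cells per mouse.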